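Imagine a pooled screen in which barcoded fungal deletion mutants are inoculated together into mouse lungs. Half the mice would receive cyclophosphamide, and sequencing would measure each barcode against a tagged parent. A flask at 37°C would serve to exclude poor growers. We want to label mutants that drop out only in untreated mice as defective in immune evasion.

A barcode's abundance reflects growth as well as survival. Assigning its recovery to reduced killing assumes equal growth in both arms. However, untreated mice approach 38°C nightly, and cyclophosphamide cools them by roughly 1°C. A mutant failing only at 38°C could therefore pass the flask filter and mimic a hit. Cooling probably explains such rescue in single-strain Histoplasma pmt2 infections, though immunosuppression might, so pools deserve checking.

Sequence pools grown at both 37 and 38°C, log core temperatures around the clock, and withhold the immune label from mutants selectively lost at 38°C.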